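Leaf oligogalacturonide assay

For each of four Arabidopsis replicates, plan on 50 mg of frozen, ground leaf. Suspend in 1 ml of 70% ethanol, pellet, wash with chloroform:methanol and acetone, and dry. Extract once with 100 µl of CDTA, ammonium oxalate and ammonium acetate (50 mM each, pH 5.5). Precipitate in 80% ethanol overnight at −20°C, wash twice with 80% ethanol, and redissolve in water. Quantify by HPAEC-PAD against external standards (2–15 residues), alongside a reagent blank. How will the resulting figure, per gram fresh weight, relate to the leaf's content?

Your standards enter only at the chromatograph, so any material lost before injection is invisible to the calibration. The reagent blank reveals contamination, but says nothing about recovery.

The first exit is the 70% ethanol wash. Longer fragments and those bound to the wall through calcium should mostly stay in the pellet, but free dimers, trimers and other short chains are appreciably soluble and can leave with the supernatant. Chloroform:methanol and acetone should remove little more.

Next comes the single extraction. Your 50 mg of leaf gives roughly 3 to 5 mg of dry residue, which could swell to hold a few tens of microlitres of your 100 µl. That alone might strand roughly 20 to 40% of the dissolved fragments. There is enough chelator for the calcium, but one pass will not necessarily release everything entangled in or adsorbed to the wall.

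You then ask trace amounts to precipitate in 80% ethanol and survive two washes. Long chains should do reasonably well, helped by co-extracted pectin, while the shortest again preferentially stay in solution. These losses multiply. As an illustration, 70% recovery at each of three stages leaves only about a third. Breakdown of polymeric pectin could add fragments, but solvent-treated material at pH 5.5 is unlikely to generate enough to compensate.

Your figure will therefore be the recoverable oligogalacturonide per gram, an underestimate of the leaf's content that is biased toward longer chains. A shortfall of twofold or more is plausible, but its size needs measuring, and four agreeing replicates will not reveal it. Spike a known mixture of chain lengths into parallel frozen powder before the first wash, subtract the unspiked result, and calculate recovery for each length. Also re-extract the residue, since a spike may be released more easily than native fragments, and check the concentrated ethanol supernatants for short chains.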